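A vascular biologist whose primary cells barely express a plasmid would naturally assume that too little DNA got in. But raising the dose is an unreliable fix. The cells probably sense foreign DNA and raise an innate defence that holds expression down.

A microbiologist similarly trusts that diluting yeast leaves them unchanged. Yet *Candida* mutants lacking the protective sugar trehalose die in ordinary buffered saline, probably osmotically, and colony counts understate how many were alive. Both workers see poor performance that their own procedure seems to have caused.

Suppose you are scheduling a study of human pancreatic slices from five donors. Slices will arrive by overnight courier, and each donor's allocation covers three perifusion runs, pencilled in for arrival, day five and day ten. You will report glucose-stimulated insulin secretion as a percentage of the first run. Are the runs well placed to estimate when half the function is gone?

Match the parts:

| Material | Handling | What reads low |
|---|---|---|
| Vessel cells | DNA delivery | Expression |
| Mutant yeast | Dilution | Live count |
| Slices | Cutting and transport | First insulin response |

A depressed first run inflates every later percentage, so function will seem to last longer than it does. More donors won't remove a bias that they all share.

Here there is no established inhibitor or change of buffer to use, and the remedy is time. Cutting, and probably shipping, temporarily suppresses the response to glucose, and routine preincubation doesn't appear to bring it back. Move the first run to about 24 hours after arrival, bearing in mind that recovery from shipping is inferred from recovery after cutting. Until then, keep the slices well oxygenated on gas-permeable dishes at 30 °C, changing medium every 8–12 hours. Express later runs against each donor's own rested value.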